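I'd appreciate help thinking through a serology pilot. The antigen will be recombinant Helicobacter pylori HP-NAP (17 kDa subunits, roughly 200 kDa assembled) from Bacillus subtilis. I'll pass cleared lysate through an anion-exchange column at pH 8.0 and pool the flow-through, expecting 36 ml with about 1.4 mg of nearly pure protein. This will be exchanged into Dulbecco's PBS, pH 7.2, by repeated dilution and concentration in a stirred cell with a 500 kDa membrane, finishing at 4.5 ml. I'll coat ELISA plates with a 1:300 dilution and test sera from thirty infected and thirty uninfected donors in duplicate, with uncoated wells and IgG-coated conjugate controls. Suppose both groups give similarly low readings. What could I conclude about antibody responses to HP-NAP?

You could conclude essentially nothing about antibody responses, because the plates would probably carry very little HP-NAP. A 500 kDa membrane is too open to retain a 200 kDa assembly reliably, so most of your antigen will leave in the filtrate during repeated dilution and concentration.

With full recovery, 1.4 mg in 4.5 ml would be about 0.3 mg/ml, and a 1:300 dilution would give a reasonable coat of about 1 µg/ml. Cutoffs are not sharp, but losses compound with every cycle, so the real coat could be a small fraction of that. Both groups would then read near background whatever antibodies they had. Your controls would miss this, since the IgG wells only show that detection works and the uncoated wells only measure nonspecific binding.

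Use a 30–50 kDa membrane or dialysis, and measure the final protein concentration before coating. If you have already done the exchange, look for HP-NAP in the filtrate and reconcentrate it. Confirm coating with an anti-HP-NAP antibody or known reactive serum before comparing donors.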